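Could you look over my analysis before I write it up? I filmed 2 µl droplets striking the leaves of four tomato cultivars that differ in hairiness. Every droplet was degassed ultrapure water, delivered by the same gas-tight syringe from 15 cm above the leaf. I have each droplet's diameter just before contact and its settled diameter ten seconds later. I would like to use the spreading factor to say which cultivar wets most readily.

A quick ranking by spreading factor can put treatments in the wrong order when some droplets carry more air than others. That is a risk with pipetted surfactant solutions, where bubbles enlarge the pre-impact diameter without adding liquid. Your droplets, however, are all degassed, surfactant-free water from one syringe, so that source of bias is absent.

Go ahead with your plan. Divide each settled diameter by its own pre-impact diameter, average within each leaf, and compare cultivars with leaves as replicates. The highest mean identifies the cultivar on which water spreads furthest.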